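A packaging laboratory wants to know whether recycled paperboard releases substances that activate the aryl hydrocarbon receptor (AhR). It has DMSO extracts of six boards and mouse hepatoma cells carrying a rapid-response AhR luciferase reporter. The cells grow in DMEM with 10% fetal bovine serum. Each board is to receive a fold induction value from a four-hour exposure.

Below saturation, a well's light is approximately B + M + S, from basal activity, the fluid and the extract. Vehicle wells give B + M, so fold induction is 1 + S/(B + M).

Dosing in medium assumes M is small. Yet fresh DMEM, even stored dark, can give a couple of hundred times the signal of phosphate-buffered saline (PBS). Fetal serum removes anywhere from a third to nearly all of that, unpredictably. The ratio therefore shrinks and wanders, and the remedy is to minimize M.

Rinse off the medium and expose triplicate wells to non-toxic doses for four hours at 37°C in calcium- and magnesium-free PBS. Match DMSO throughout and include a known agonist. Check attachment and viability, then divide each signal by the PBS vehicle mean.

S also depends on the fluid, enough to reverse rankings, so repeat in pure adult human serum, where M is also small, and report both.

Evidence for these magnitudes is thin. Gauge M in your mouse line by running vehicle in each fluid, with and without the antagonist CH-223191 at 10 µM, on several days.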